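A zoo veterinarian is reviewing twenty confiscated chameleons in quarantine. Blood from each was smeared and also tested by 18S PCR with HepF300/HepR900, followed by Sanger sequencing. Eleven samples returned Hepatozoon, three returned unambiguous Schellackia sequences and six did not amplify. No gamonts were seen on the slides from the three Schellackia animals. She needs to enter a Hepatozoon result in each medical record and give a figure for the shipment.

Question 1. Most people would start by entering the three Schellackia animals as Hepatozoon-negative. Why is that unsafe?

Answer. Despite being designed for Hepatozoon, these primers preferentially copy eimeriorinids, including Schellackia, when both are present. A doubly infected chameleon can therefore yield a sequence with no hint of Hepatozoon. The correct entry is "Schellackia present, Hepatozoon undetermined." This bias is known from only a few infections, and sequencing products from prepared mixtures would show how it behaves in her laboratory.

Question 2. Do the slides settle the matter?

Answer. They do not. Visible gamonts would establish hemogregarine infection, but light infections often escape microscopy. She should order a hemogregarine-specific PCR, such as the HEMO assay, or melt-curve qPCR. Any verified positive counts, whereas "not detected" requires that independent molecular test to be negative.

Question 3. What can she report while waiting?

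Answer. With P positive and U unresolved among N animals, detected prevalence runs from P/N to (P+U)/N, here 55% to 70%. Light infections among the six without bands could put true prevalence higher.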